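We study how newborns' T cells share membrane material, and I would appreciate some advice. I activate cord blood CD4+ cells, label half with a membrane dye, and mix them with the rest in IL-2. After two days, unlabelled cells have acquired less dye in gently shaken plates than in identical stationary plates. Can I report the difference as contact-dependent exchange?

First check whether shaking changed the cells themselves. It can reduce surface CD25 and ICAM-1 on activated CD4+ cells despite added IL-2, and less activated cells may exchange less membrane.

Stain both markers when you divide the cultures and again at harvest. For each cord, calculate log2(shaken / stationary) from intensities across all live single cells, expecting values below zero. Experience differs between labs, so confirm this in cord blood. If the markers drop, attribute your difference jointly to agitation, contact and activation until you have tested contact independently.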